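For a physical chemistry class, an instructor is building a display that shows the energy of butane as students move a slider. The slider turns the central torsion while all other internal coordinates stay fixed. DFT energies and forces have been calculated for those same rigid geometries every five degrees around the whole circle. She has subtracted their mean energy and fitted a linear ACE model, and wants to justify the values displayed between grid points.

Discarding this curve because it was centered would be a mistake. Write E = Σ(one-body terms) + c·B, where the basis functions B vanish for separated atoms. Centering assigns those atoms the mean molecular energy, altering the coefficients c and potentially turning unsampled barriers into drops. Extrapolation therefore calls for isolated-atom one-body terms.

Here, however, the data span the slider's entire path. Fitting enforces c·B(θ) ≈ E_DFT(θ) − mean every five degrees, leaving a smooth fit little freedom between points. Display E(θ) = mean + c·B(θ) as planned, and confirm a few midpoints with DFT.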